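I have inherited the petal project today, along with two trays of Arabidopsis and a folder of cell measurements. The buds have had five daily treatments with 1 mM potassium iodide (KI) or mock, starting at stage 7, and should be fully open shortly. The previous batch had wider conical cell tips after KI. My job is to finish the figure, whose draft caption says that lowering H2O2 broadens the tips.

Ordinarily I would just show weaker CM-H2DCFDA staining for H2O2, but that would overlook the superoxide increase that repeated KI can produce. I need dihydroethidium on sibling petals too. Those from KI plants should be brighter, so I'll set that channel on them and leave it fixed. For both dyes, I'll remove background and express intensity relative to mock. Findings elsewhere conflict, which means I must confirm the increase here. If it appears, my caption will say that broader tips accompany lower H2O2 and higher superoxide signals, with the cause unresolved.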